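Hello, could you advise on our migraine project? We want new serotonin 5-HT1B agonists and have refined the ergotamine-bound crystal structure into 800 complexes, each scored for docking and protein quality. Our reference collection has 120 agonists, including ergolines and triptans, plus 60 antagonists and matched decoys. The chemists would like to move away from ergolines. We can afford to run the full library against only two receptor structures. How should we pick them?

Let your reference compounds choose among models with different contact patterns. It is tempting to pick the two that best reproduce ergotamine's crystal pose, but that does not reliably predict screening performance. Refinement will favour ergolines and may shut out other families even when the pose is excellent. A pocket shaped around a reversed ligand, or one missing the usual aspartate contact, might serve your chemists better.

First, reserve some agonists from every family. Shortlist around 25 complexes using an equally weighted sum of the two normalized scores, with no conditions on RMSD or contacts.

Second, record an interaction fingerprint for each and for the crystal. For every pocket residue, mark hydrophobic and aromatic contacts, ionic contacts by charge sign, and strong and weak hydrogen bonds by donor or acceptor role.

Third, calculate pairwise Jaccard distances, meaning one minus the number of shared interactions divided by the number present in either complex. Cluster hierarchically, cut at 0.6, and move the cut if needed to get a handful of groups.

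Fourth, advance each group's highest scorer. Above all, keep the lone outliers and flipped poses. Spend any spare computing time on the remaining members of small groups.

Fifth, dock the unreserved agonists, antagonists and decoys into all candidates and the crystal three times, retaining each compound's best score.

Sixth, assess agonists against decoys and separately against antagonists. With A as the area under true-positive rate versus the square root of false-positive rate, calculate 100 × (A − 1/3)/(2/3). This rewards early recovery, and chance gives zero.

Finally, calculate each family's enrichment in the top 1%, 5% and 10% as its fraction recovered over the library fraction selected. A gain confined to ergolines is of little use to you. Pick the two structures that best cover the other families, including the crystal if it earns a place.

The evidence for this plan is limited and retrospective, and even a winner may barely beat chance. Check both on the reserved agonists before committing your budget.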